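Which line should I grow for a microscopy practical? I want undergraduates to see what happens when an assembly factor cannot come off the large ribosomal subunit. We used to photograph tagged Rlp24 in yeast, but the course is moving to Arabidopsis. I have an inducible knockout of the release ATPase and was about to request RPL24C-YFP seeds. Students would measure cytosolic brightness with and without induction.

Request YFP-NOG1-1 instead. Unlike yeast Rlp24, Arabidopsis RPL24C-YFP already fills the cytosol and fades there when release is blocked. Students would miss the retention because fluorescence counts free and bound molecules together.

NOG1-1 starts out nucleolar and, judging from yeast, cannot leave the particle until RPL24C does. Have students image induced and control root tips around day three at identical settings, subtract background, and score the rise in mean cytosolic intensity. Imaging support is limited, so pilot your line before term and confirm RPL24C retention by mass spectrometry of cytosolic 60S fractions.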